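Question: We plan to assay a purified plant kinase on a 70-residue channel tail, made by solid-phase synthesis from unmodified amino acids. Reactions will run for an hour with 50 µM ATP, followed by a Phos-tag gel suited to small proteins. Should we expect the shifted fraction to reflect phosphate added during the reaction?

Best answer: Yes. It is sensible to ask what a starting material brings along, since laboratory stocks have peculiarities that get mistaken for results. HepG2 cells, for example, barely express the enzyme NSD1, so knocking it down there can falsely suggest redundancy.

In kinase assays, substrate from E. coli can arrive phosphorylated, probably by the host, making the endpoint overstate activity. That requires the substrate to have been inside a cell. Yours is assembled chemically from unmodified residues, so it starts without phosphate.

Use it as supplied, alongside your normal no-kinase lane. Expect one fast band there, and a slower band in the reaction if the kinase accepts the tail and the gel resolves it. Report slow/(slow + fast).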